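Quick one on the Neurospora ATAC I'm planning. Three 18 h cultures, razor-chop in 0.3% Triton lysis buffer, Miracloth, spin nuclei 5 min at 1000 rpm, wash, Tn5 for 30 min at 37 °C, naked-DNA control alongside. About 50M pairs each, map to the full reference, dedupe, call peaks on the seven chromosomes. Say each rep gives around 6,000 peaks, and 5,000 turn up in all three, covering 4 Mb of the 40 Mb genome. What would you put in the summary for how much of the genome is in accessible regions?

The arithmetic is 4 Mb out of 40 Mb, so the only question is whether those 4 Mb fairly represent the open chromatin.

My one hesitation would be mitochondrial DNA, since it has no nucleosomes, is readily tagmented and can take a large share of the reads from a crude nuclear prep. To change your figure, it would have to either create false peaks or leave too few nuclear reads to find the real ones. Mapping to the full reference and calling peaks only on the seven chromosomes deals with the first. As for depth, even if you lost 80% of your pairs to mitochondria and duplicates, you would have 10 million per replicate, or roughly 250 fragments per kilobase averaged over the genome. That is ample for peak calling. Having 5,000 of about 6,000 peaks recur in all three cultures also fits a well-sampled signal, and the naked-DNA control accounts for Tn5 sequence preference.

The peaks average 800 bp, which is a sensible size for open promoter regions in a compact fungal genome. Their exact boundaries depend on the caller settings, so put those in the methods and use a round number in the summary.

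I'd write: "About 10% of the genome (4 of 40 Mb) lies in accessible regions in 18 h cultures, comprising approximately 5,000 ATAC-seq peaks detected in all three biological replicates."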